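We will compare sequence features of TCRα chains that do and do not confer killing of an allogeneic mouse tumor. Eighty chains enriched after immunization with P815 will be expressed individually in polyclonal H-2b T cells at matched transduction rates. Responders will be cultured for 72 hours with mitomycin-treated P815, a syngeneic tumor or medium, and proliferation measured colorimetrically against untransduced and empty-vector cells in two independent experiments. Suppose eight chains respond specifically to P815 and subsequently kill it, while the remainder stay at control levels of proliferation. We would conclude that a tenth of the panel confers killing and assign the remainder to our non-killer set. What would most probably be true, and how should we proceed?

The eight positives would be reasonably convincing, since they respond selectively and then kill. The difficulty lies with the other seventy-two, which would be labelled non-killers without a killing test.

An introduced alpha chain pairs with whichever beta chain each recipient cell already has. Some alpha chains recognize their target with many partners, whereas others need a rare one. Matching transduction rates does not match this fraction. With 30 percent transduction, a chain that works with one beta chain in thirty makes only about one percent of the culture newly reactive.

The background is of similar size or larger. P815 is H-2d, and typically a few percent of unmodified H-2b T cells already recognize a fully mismatched haplotype. Untransduced and empty-vector controls measure that response but cannot remove its variability. A colorimetric assay also reads the whole well, including bystanders and metabolically active, mitomycin-treated tumor cells. Three days allows only a few divisions, so a modest addition of reactive cells could easily disappear into the noise. Repeating the experiment would probably miss the same chains.

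Killing has a different threshold. One activated cytotoxic cell can destroy several targets without dividing, and killing generally needs less stimulation than sustained proliferation. P815 is a sensitive target but provides limited costimulation. A chain could therefore increase killing measurably while leaving proliferation at control levels.

Most probably, a tenth is a lower bound, and the remainder includes some chains that confer killing, although their number cannot be predicted. The proposed sequence comparison could largely identify features of permissive beta pairing or strong proliferation. Before assigning labels, test all eighty directly for cytotoxicity using equally activated transduced cells across several effector-to-target ratios, retaining the empty-vector and syngeneic controls. Define the non-killer set from that assay.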